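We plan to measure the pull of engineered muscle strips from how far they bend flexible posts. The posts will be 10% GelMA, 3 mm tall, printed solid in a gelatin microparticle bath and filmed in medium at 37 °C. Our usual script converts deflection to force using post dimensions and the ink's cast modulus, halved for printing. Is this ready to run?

Your script contains a constant taken from differently made material. Such constants quietly impose their source's properties on whatever they are applied to. In bacteria, copying speeds borrowed from other species can make one gene copy in a slow grower look duplicated, probably because its chromosome spends longer partly copied than assumed.

Your borrowed constant is the casting's stiffness. Since calculated force is proportional to modulus, softer posts would make weak muscle look strong.

Don't run it yet. Bath-printed GelMA slabs can have less than a sixteenth of the cast storage modulus, even at full infill, probably because trapped particles melt and leave voids. If your posts behave likewise, halving leaves forces about eight times too high, or worse. For design, provisionally divide the cast value by 15–20. Posts may differ from slabs, so bend released posts with a known force in warm medium, across three print batches, and put that calibration in the script.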